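How much of a result belongs to the strain? Bacillus subtilis WB800, a protein production host, retains pieces of old cloning vectors in its chromosome. A PCR for those sequences can announce successful plasmid uptake when there has been none.

A repeatedly engineered yeast can mislead in the opposite direction. A defect of its own, possibly a rearrangement, limits growth, so excellent enzymes supplied to it look no better than mediocre ones. Each strain's history masquerades as a finding.

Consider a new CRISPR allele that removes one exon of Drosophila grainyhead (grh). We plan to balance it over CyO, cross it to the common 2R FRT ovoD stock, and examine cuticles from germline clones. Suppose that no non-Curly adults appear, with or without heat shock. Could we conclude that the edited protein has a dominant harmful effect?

Dominance follows only if the opposite chromosome is normal, the assumption that fails in both microbes. As with the yeast, the tool's defect would make the tested gene look worse than it is. This ovoD chromosome is lethal over established grh alleles, probably because the transgene interrupts grh, so an ordinary recessive allele could give the same result.

Cross the new allele to an unrelated stock, where a recessive one should give healthy non-Curly carriers. Then induce clones over a matching FRT ubi-GFP chromosome, mate the females to males without GFP, and hand-pick the nonfluorescent embryos. If those males carry a ftz-lacZ balancer, do not infer zygotic genotype from absent stripes, because the reporter may fail without maternal grh.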